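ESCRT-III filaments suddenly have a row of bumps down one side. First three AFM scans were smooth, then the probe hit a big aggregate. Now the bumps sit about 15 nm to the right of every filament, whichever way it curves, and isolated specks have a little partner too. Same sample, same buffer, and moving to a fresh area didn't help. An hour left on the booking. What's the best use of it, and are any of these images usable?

That's almost certainly a double tip from the collision, since the offset stays fixed however the filaments curve.

1. Change the probe now, keeping the sample wet. Allow 15 minutes for alignment and settling.
2. If you have no spare, try a few gentle force curves on clean mica to dislodge debris.
3. Scan a fresh area at low force and check that specks appear single.
4. Spend the remaining time on your priority images, steering clear of aggregates.

The first three scans are usable, as are lines recorded before the hit. Later images can show rough filament location and shape, but exclude them from width, height, periodicity and strand counts, especially since the ghost can mimic paired ESCRT-III filaments.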